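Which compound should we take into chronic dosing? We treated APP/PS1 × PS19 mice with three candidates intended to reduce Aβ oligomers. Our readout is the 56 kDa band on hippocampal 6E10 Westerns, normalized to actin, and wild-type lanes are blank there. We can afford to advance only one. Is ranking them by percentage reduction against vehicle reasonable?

**Best answer:** Not yet, because you might be ranking tau reduction. Lysate from PS19 mice, which have no human APP, can give a 6E10 band around 55 kDa, and wild-type controls cannot expose that. Blot PS19-only hippocampus alongside yours, matching age and extraction, and confirm with a human tau antibody that it contains at least as much tau. If the band appears there, drop it from your ranking until identified, without subtracting the control. Cross-reaction with tau is plausible but unproven, so compare tau-depleted and mock-depleted aliquots before choosing.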